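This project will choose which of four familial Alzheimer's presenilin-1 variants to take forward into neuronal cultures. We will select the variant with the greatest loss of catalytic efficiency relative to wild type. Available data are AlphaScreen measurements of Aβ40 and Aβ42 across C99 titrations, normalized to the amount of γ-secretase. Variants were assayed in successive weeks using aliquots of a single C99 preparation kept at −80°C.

**Rationale.** Efficiency, Vmax/Km, is the slope at low substrate. Frozen C99 can distort that region while preserving the plateau, probably because aggregates bridge the beads. Since this worsens with storage, the existing ranking could reflect assay order. The error has no established size or direction, so we will attempt no numerical correction.

**Primary data.** We will repeat the titrations with all variants and wild type side by side. Each independent run will have its own C99 purification, with reactions started directly after elution, neutralization and quantification. A time course will set the incubation, and plates will be read promptly.

**Acceptance.** Low-substrate reactions will be serially diluted and read against C99-matched standards. Dilution-corrected concentrations must agree within replicate error. Runs with no passing range will be repeated with new substrate. Linear synthetic standards will not qualify a run, because they miss the artifact.

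**Decision.** Accepted curves will be fitted to v = Vmax[S]/(Km + [S]) separately for each product. Selection will rest on apparent Vmax/Km relative to wild type in the same run.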